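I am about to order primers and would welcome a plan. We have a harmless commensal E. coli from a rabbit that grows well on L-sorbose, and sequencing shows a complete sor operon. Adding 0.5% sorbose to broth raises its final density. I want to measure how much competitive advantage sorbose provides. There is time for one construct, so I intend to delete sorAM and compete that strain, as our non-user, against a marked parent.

Your deletion leaves every sorbose enzyme in place. SorA and SorM are only the membrane components of a phosphotransferase system, and such systems overlap in what they carry. E. coli can grow on sorbose without them, probably by using another transporter. Your supposed non-user could therefore tie with its parent even if sorbose matters a great deal.

Delete sorE in frame instead. It encodes sorbose-1-phosphate reductase, the first dedicated enzyme after uptake. Check your assembly for a likely substitute, and avoid sorD, which has a counterpart in sorbitol metabolism. The drawback is that sorbose can inhibit a sorE mutant, which would inflate the parent's apparent nutritional advantage. Work through these steps.

1. Wash the cells and inoculate minimal medium containing only sorbose as carbon, with parent and no-carbon controls. Watch for about 72 hours, because slow use can take two days to show.
2. Grow replicates of both strains in broth with and without sorbose. Using the areas under the curves, calculate R = area with sorbose / area without. A mutant R within replicate variation of one suggests a clean block. A higher value suggests residual use, particularly if the broth acidifies, and a lower one indicates inhibition.
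3. If you see inhibition, dilute down from your 0.5%, looking for a level that benefits the parent without hurting the mutant.
4. Check that glucose growth is normal and that supplying sorE restores sorbose growth.
5. Compete the strains with and without sorbose in medium that supports both. Divide the final mutant-to-parent ratio by the starting ratio. This index should be near one without sorbose. If you could not remove the inhibition, describe the deficit as lost nutrition combined with sorbose sensitivity.

This behavior has not been established across strains, and both alternative uptake and sugar-phosphate toxicity are inferred explanations. The first two steps will tell you how your isolate behaves.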